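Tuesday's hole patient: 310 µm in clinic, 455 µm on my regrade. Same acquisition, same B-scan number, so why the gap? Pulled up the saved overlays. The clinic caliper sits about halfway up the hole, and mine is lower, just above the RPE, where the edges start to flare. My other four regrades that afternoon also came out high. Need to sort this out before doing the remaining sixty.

I most likely measured too low. Minimum linear diameter is the narrowest gap, usually around mid-height, while my caliper was close to the basal diameter. That would also explain the other four high readings.

1. I'll remeasure Tuesday's scan at the narrowest gap, parallel to the RPE and excluding any operculum. About 310 µm confirms it and returns the hole from large to medium.
2. I'll check the other four overlays and redo those, plus any earlier regrades, keeping the old values labeled as superseded.
3. If a gap persists at matching caliper positions, I'll check the image scaling and ask a second grader.
4. For the remaining sixty, I'll keep an annotated example beside me, hide the clinic values, record minimum and basal diameters separately, and save every overlay.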